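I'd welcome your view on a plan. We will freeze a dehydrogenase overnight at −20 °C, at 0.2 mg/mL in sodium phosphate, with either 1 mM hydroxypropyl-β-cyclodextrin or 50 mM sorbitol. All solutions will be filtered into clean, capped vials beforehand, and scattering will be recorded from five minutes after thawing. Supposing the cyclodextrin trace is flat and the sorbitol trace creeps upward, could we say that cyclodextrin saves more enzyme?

Dust is the usual worry with scattering, but your filtering and capped vials take care of that. My concern is that you would infer survival from a lack of visible deterioration. Things can look undisturbed after losing the property that matters, so appearances tend to overrate them. Drug-treated Leishmania parasites, for example, can keep out a death stain and remain fluorescent although their cultures mostly never resume growth after washing.

In your vials, the undisturbed look could come from large aggregates that form before recording and then stay the same size. Meanwhile, a little growing aggregate could raise the sorbitol trace above mostly dissolved enzyme. You might discard the better additive.

So no: a flat trace would not show that any enzyme was saved. Cyclodextrin at 1 mM can produce one with roughly 95% of an enzyme precipitated, although similarly low doses help certain other proteins. For yours, recovery is an open question. Inspect the earliest radii, since a stationary population near a micron means that aggregates already exist. Then freeze both additives from 0.1 to at least 100 mM, ultracentrifuge, and compare the remaining absorbance with never-frozen enzyme. Adopt the additive and dose that eliminate the loss.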